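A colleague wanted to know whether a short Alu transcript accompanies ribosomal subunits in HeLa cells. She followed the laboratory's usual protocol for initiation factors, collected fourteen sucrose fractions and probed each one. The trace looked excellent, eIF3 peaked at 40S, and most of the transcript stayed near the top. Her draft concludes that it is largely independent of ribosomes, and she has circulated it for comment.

The conclusion is premature. Conditions that hold eIF3 in place, including mild fixation, can still let a labile RNA escape. She should first blot for its known partners, using a spin of about 16 hours to resolve light particles. Separation from them would suggest dissociation.

The essential change is substantially heavier fixation. I would rock cells for 10 minutes at room temperature in serum-free medium with 2% formaldehyde, alongside 0, 0.5, 1 and 3%, since the best dose may differ between RNAs and cell lines. After quenching with 100 mM glycine and washing, she should add lysis buffer and sonicate on ice five times for 10 seconds. This opens the toughened cells while leaving fixed polysomes detectable. Fractions then need proteinase K, for an hour each at 42°C and 55°C, before RNA purification.

She should choose the dose by the transcript's share at 40S and beyond, taking the plateau or the strongest treatment compatible with efficient lysis. A less attractive trace is an acceptable cost. Partners should follow the RNA while eIF3 remains concentrated at 40S, and any association needs confirmation without formaldehyde.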